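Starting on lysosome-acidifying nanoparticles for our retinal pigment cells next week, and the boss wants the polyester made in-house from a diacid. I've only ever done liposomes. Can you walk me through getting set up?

I'd start with ethylene glycol and succinic acid, replacing 0, 25 and 50% of the diacid with tetrafluorosuccinic acid for stronger acidification. With a chemist's help, heat equimolar diol and total diacid at around 120 to 130 °C under nitrogen, then under vacuum overnight. Precipitate in cold ether and check NMR and molecular weight.

Making particles resembles ethanol injection. Drip polymer in acetonitrile (5 to 10 mg/mL) into ten volumes of stirred water containing 0.1% poloxamer, then dialyze, aiming for 100 nm. Use them fresh, since they hydrolyze.

Test 10 to 300 µg/mL for viability and lysosomal pH with calibrated LysoSensor Yellow/Blue. Raise the pH first with chloroquine, as healthy lysosomes leave little to correct. Practice next week with acid-terminated 50:50 PLGA, which doubles as your comparator and fallback.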